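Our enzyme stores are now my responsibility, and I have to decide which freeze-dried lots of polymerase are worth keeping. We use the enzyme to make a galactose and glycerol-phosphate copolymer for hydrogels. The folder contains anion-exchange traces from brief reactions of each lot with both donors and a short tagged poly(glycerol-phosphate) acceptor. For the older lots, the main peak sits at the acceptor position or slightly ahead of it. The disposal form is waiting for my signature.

I can't sign on this evidence. A weakened lot would make short chains, and those are the ones this column can conceal. Adding galactose brings the peak forward, while adding glycerol-phosphate sends it back. Five or more full repeats can produce almost no net movement, and this kind of acceptor can even elute earlier once extended. A dead lot and a sluggish one might give much the same trace, so I'll decide from a 25% polyacrylamide gel.

Before trusting that gel, I need to see it distinguish the acceptor from known short products. I can build those one residue at a time with the two mutants that each retain a single transferase activity, removing the protein by filtration between rounds. The overlap has only been established for one polymer family and column type, so these standards should go through our HPLC too.

Each lot will be tested at 50 nM with 150 µM acceptor and both donors at 5 mM. A time course with fresh wild type will set the incubation. I mustn't compensate for age by piling in protein, as that invites synthesis without acceptor. My controls will be fresh enzyme, no enzyme, no acceptor and each donor separately.

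Once quenched, the samples get an equal volume of 2 M sucrose. Every gel gets an unreacted acceptor lane, because I can't predict positions when both tag and charge affect mobility. I'll photograph the fluorescence, which ought to help with the smallest products, and follow with the established Alcian blue and silver stain.

A lot is still active if it produces a ladder or smear that depends on acceptor and is unlike the starting material and single-transfer controls. Borderline lots can go overnight with a hundredfold donor excess, after which late polymer on the HPLC would show that they work. Until then, everything stays in the freezer.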